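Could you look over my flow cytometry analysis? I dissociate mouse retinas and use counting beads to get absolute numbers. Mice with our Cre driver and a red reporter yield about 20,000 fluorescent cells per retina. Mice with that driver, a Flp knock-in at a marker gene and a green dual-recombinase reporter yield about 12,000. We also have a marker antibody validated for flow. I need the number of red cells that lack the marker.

Most people would first subtract and report 8,000. That treats every green cell as one that would have been red, yet the other genotype may label cells your red reporter misses. Beads cannot reveal this, and it equally undermines calling the population 60% positive.

Instead, stain the red retinas with your antibody. Gate on single red cells, then count marker-positive and marker-negative events inside that gate. Divide each by all red events from the same sample, and use the beads for absolute numbers. Report the green count as a separate population.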